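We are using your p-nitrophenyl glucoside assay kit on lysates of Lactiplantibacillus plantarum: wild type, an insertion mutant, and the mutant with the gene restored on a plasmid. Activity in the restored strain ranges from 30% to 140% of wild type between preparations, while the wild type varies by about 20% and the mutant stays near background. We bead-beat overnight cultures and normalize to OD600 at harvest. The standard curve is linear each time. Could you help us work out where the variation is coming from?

The likeliest source is variable plasmid copy number, retention or expression, since your wild type is much steadier. I would check these in order:

1. Grow three fresh colonies under selection, and plate at harvest with and without antibiotic to detect plasmid loss. If retention is good, compare copy number by qPCR.
2. Harvest at a matched OD600 near 1, keeping sugar and any induction constant, because overnight cultures acidify and expression shifts.
3. Normalize to lysate protein, since OD600 misses uneven lysis. Cool on ice between beating cycles.
4. Run two lysate dilutions over time, because linear standards do not establish linear enzyme rates.

Splitting one culture into three lysates will quickly separate handling from biological variation. If cultures still differ, restore a single chromosomal copy under its native promoter.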